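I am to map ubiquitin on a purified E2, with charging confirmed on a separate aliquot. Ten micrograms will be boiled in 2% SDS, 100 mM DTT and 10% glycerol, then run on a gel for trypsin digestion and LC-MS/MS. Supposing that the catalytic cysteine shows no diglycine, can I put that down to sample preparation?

Failed charging is the obvious worry, but the separate aliquot covers it.

I would be blaming processing for erasing a signal, which is often premature when detection needs only a remnant. Coral algae killed by formalin, for instance, reportedly still exclude a viability dye if they were alive when fixed. Similarly, abundant E2 thioester can come through boiling and digestion with enough diglycine on cysteine to be identified.

That requires some of the bond to reach the gel intact, however, and my buffer contains 100 mM DTT. Hot thiol in such excess cleaves thioesters, and is the standard way of discharging an E2.

So the ordinary reading holds. I will attribute a bare cysteine to the preparation, and will not count it as evidence against attachment there.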